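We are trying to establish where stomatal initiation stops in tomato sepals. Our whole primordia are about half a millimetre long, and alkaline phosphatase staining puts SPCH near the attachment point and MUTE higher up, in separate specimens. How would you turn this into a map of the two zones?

Repeat both hybridizations with tyramide-amplified fluorescence, even though the genes are on separate specimens. Colour development can overlook lone SPCH cells above the dense zone, shortening its range and hiding overlap with MUTE. Quench endogenous peroxidase, block, detect your probes through peroxidase-linked antibodies, and develop with Alexa Fluor 488 tyramide, keeping sense controls clean. Give the sepals two days in ClearSee containing 1% Calcofluor White, then locate dotted epidermal cells in confocal stacks spanning the organ. The evidence is slim and comes from leaves, so run your old stain alongside.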